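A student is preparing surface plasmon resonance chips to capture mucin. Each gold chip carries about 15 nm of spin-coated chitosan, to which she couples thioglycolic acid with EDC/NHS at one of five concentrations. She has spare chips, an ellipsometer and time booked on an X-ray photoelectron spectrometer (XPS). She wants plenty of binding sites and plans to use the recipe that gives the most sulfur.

**Why might her rule select a poor chip?**

The chitosan is merely adsorbed. Excess thiol appears to displace it and bind the gold, so sulfur can climb as the coating disappears. Mucin would then meet partly stripped metal. This mechanism is inferred from limited evidence, so she should check her own chips.

**What should she examine first?**

She should compare dry thickness and Au 4f with buffer-only and EDC/NHS-only controls, keeping every complete mixture near pH 6.5 because acid dissolves chitosan. Thinning below the buffer control disqualifies a recipe, and rising gold supports detachment. Gold thiolate, near 162 eV in the S 2p spectrum, also disqualifies it. However, a missing thiolate peak clears nothing, because thinning shows up earlier.

**How should she choose among intact chips?**

She should multiply total sulfur by the S 2p area fraction near 164 eV, which represents thiol or disulfide, and take the lowest concentration where that product levels off. A control without EDC/NHS helps reveal simple adsorption. Finally, she should confirm that film and thiol survive soaking in running buffer.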